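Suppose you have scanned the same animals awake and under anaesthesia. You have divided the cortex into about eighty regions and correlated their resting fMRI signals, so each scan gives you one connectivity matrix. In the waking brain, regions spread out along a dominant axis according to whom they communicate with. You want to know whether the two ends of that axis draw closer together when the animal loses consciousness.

You will measure this as the principal gradient's range, its maximum minus its minimum after diffusion map embedding. Be careful, because the usual settings can miss a contraction.

Those settings keep 10% of each row, which here is only eight connections. They then convert cosine similarity c to normalized angle, 1 − arccos(c)/π, so even regions with nothing in common score 0.5. Discarding weak connections and flattening similarities may hide what changes with state, although that explanation is untested.

First, commit to a primary analysis before comparing conditions. A cosine kernel at 10% density with alpha 0.5 is reasonable.

Second, and most importantly, vary kernel and density widely. Run normalized angle at 10%, 50% and 90% density, which BrainSpace calls sparsity 0.9, 0.5 and 0.1. Include denser cosine versions, though the benefits may not add. Leave alpha alone, since it matters little.

Third, check that every affinity graph is connected. Sparse cosine graphs can fragment, and eigenvalues near one inflate range through the λ/(1−λ) scaling. If that happens, raise density for all scans.

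Fourth, compare states only under identical settings, and report every variant with a standardized effect size. Never pick by p-value or read a default null as proof that nothing changed.

Fifth, see whether the direction agrees across settings. If you have suitable scans, check that arousal reverses the contraction and a control intervention does not.

Finally, examine the second gradient's range and the dispersion, which sums each region's squared distance from the centroid across three gradients. To track arousal, consider eigenmode-based hierarchical integration too.

The evidence for this advice is thin, and it does not establish cosine as best for humans, fine parcellations or mapping topography. Your own table of effect sizes will show how much the settings matter in your data.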